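Beneath the sharp peaks in a faecal extract's NMR spectrum there may lie a low, broad swell, probably from leftover macromolecules. Integrating a peak includes the swell below it, so metabolites are overestimated, and the weakest suffer most.

Spore extracts pose a related problem. Their ultraviolet absorbance is taken to measure dipicolinic acid, but unknown substances absorb alongside it, so severely deficient mutants can appear normal. The physics differs, but both assays assign everything within a window to one compound.

**Worked case**

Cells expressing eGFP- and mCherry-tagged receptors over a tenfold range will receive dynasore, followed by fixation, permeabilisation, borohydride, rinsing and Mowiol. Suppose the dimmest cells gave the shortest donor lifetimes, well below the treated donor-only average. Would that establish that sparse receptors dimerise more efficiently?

The trend follows signal strength, and any unrecognised background weighs most where the target is faint. Dim cells correspond to the weak peaks or deficient spores, and drug emission to the background. The apparent dimerisation could be wholly spurious.

Dynasore can remain after these steps and fluoresce throughout the mountant in both channels, reducing apparent lifetime from roughly 2.0 to 0.7 ns as though FRET were strong. A treated reference of different brightness cannot correct it.

Before interpreting anything, image cell-free, untransfected and donor-only preparations with and without drug. Contamination should shorten lifetimes in dim donor-only cells too. Check acceptor anisotropy, treating a rise as a probable artefact. If either test implicates the drug, repeat with dynamin knockdown.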